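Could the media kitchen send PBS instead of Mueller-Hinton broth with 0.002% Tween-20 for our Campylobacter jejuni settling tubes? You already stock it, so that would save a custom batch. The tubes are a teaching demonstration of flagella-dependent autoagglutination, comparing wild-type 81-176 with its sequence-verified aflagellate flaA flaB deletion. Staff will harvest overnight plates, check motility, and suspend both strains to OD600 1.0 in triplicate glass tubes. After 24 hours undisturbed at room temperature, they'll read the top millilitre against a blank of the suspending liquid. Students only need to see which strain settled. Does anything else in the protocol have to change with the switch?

The expected picture is a wild-type tube that clears at the top and a mutant tube that stays cloudy. For PBS to give that contrast misleadingly, it would have to lyse the wild type selectively or let only the mutant grow. Neither is plausible. The strains share a background, PBS supplies no nutrients, and C. jejuni does not grow at room temperature in either liquid. Equal starting densities and the verified deletion leave flagella as the straightforward explanation, while a visible sediment distinguishes settling from loss of cells.

The demonstration would fail if both strains stayed suspended, which might seem possible because motility declines during a day in buffer and air. However, autoagglutination depends on interactions between the glycosylated flagellar surfaces and does not require growth or a full day of vigorous swimming. PBS provides near-neutral pH and enough salt to screen surface charge, and it is a conventional liquid for this assay. Fresh plates and the planned motility check already guard against a wild-type stock that has lost its flagella.

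It would also fail if both strains settled completely. Individual cells this small sink very slowly, so the aflagellate suspension should remain much more turbid than one that forms clumps. Omitting the trace of Tween could allow slightly more sticking to glass, but at OD600 1.0 that is unlikely to remove enough cells to obscure the contrast. The exact readings may differ from those in broth, which does not matter when students only need to identify the strain that settled. Colourless PBS should, if anything, make that easier to see.

The blank is already defined as the suspending liquid, so it becomes PBS automatically. The starting density, triplicate glass tubes, room temperature and 24-hour wait all suit the buffer, and a separate pilot would add work without addressing a likely failure. The kitchen can send the stock PBS, and nothing else in the protocol needs to change.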